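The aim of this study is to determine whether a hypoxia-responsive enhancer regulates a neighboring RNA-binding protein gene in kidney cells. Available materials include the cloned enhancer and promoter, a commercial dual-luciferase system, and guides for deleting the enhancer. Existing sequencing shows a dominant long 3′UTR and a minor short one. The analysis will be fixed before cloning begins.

Luciferase activity reflects both transcription and successful 3′ end processing. The vector's SV40 polyadenylation site is nearly fully efficient, so it cannot reveal improved cleavage at a weak site. Such improvement has little direct evidence beyond one cell line, and we will test for it here.

1. Using the native promoter, we will build SV40 reporters without (A) and with (B) the enhancer. Their counterparts, C and D, will substitute roughly 100 base pairs encompassing the proximal site and its processing elements.

2. From normalized, equimolar transfections, we will calculate B/A for transcription and (D/B)/(C/A) for processing. D/C will give net output and expose ratios driven solely by falling B.

3. We will transfect linearized plasmids and run qPCR on random-primed cDNA from DNase-treated RNA. Better cleavage should lower downstream signal relative to luciferase signal. Actinomycin D and 5′ RACE will check stability and start sites.

4. We will compare deletion and parental cells in normoxia and hypoxia, measuring total mRNA and the long-to-total ratio, since isoforms can shift while totals hold steady.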